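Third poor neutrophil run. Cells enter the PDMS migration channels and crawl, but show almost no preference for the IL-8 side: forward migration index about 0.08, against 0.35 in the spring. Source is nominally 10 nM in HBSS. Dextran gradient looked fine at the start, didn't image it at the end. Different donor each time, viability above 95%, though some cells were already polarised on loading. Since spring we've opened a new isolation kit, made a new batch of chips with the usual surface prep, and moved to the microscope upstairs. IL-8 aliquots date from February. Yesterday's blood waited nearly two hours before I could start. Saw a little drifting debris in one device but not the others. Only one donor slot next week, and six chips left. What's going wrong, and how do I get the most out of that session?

My best bet is that much less than 10 nM IL-8 reaches the cells. If your HBSS has no carrier protein, IL-8 sticks to tubes and PDMS while dextran looks perfect. Block the chips with 1% low-endotoxin BSA for 30 minutes after your usual coating, include 0.5% in all solutions, and use fresh IL-8 in case February's has deteriorated.

Two other causes deserve attention:

- Flow may be erasing the gradient, given the drifting debris. Beforehand, run dextran upstairs in a used chip for the full assay duration, with reservoirs balanced and covered, and check the stage holds 37°C.
- Polarised cells suggest preactivation. Start within 30 minutes of the draw and isolate gently at room temperature without calcium or magnesium. If they still polarise, suspect the new kit.

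On the day, run three blocked chips first: fresh 10 nM IL-8, 100 nM fMLP as a positive control, and buffer alone. Image dextran at the start and end, then allocate the remaining three:

- If IL-8 works, repeat it twice and test February's stock.
- If only fMLP works, try 30 and 100 nM IL-8.
- If gradients collapse, rebalance and repeat.
- If both fail despite stable gradients, use cells isolated in parallel by density gradient or another kit lot. Continued failure points to the chip batch.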